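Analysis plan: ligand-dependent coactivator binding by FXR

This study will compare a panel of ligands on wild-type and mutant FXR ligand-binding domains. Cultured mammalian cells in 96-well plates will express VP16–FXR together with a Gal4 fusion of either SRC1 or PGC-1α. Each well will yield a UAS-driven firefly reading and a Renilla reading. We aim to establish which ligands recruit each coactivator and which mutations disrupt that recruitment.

No ligand will be scored inactive until we have tested whether the assay needs cotransfected RXR. The two fusions look sufficient because Gal4 binds the reporter. Without added RXR, however, weak agonists can appear unable to recruit SRC1, and even a potent agonist can appear unable to recruit PGC-1α. Endogenous RXR may be too scarce for overexpressed FXR, although this mechanism is unproven.

1. **Prepare the mix.** Each well will receive 50 ng reporter, 5 ng VP16–FXR, 5 ng Gal4–coactivator and about 5 ng RXRα plasmid with no Gal4 or VP16 attached. We will include 1 ng Renilla plasmid unless the Gal4 vector encodes it.

2. **Pilot both coactivators.** Vehicle, a strong agonist and a weak agonist will be tested without RXR and across several RXR doses, since the starting amount comes from transactivation assays. Empty vector will equalize total DNA.

3. **Treat and read.** Ligands will be added 24 hours after transfection, and luminescence will be measured 24 hours later.

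4. **Calculate induction.** Fold change equals firefly/Renilla with ligand divided by firefly/Renilla with vehicle, within one plasmid mix. We will also examine vehicle values, which RXR could shift.

5. **Fix the dose.** The lowest RXR amount giving a clear, reproducible response will apply to all ligands and mutants. Support for adding RXR is narrow and predicts no particular gain, so the pilot may show that none is needed.

6. **Run controls.** Empty VP16 vector will replace VP16–FXR, with RXR retained, to test FXR dependence. If the strong agonist is flat, we will check RXR before ligand quality or uptake.

7. **Examine mutants.** Each will be assessed with both coactivators, because defects can be selective. Any loss of signal will prompt a dimerization test using Gal4–RXR and VP16–FXR.

8. **Report the conditions.** Results will be described as recruitment in the presence of RXR, which may itself contact the coactivator.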